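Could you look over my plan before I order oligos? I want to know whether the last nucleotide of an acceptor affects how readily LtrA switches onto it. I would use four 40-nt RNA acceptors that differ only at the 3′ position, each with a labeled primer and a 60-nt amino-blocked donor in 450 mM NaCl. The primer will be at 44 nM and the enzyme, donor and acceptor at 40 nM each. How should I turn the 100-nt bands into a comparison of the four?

The usual approach compares band intensities directly, but that can flatter a poor acceptor. LtrA also jumps onto other donor molecules, amino block notwithstanding, making cDNAs of about 90–110 nt that contain no acceptor. How much of the band they make up is unknown.

Add a fifth reaction with enzyme and primed donor but no acceptor, and run it on the same gel. If it is essentially blank near 100 nt, compare your four intensities. If it shows appreciable signal, sequence the four bands and credit only acceptor-containing products, or present each intensity as an upper limit.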